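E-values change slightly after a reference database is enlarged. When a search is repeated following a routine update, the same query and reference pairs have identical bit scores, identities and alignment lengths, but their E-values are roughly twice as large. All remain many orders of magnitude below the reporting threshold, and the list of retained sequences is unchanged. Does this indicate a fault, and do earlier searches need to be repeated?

No, this is expected, and the earlier searches do not need repeating. An E-value estimates how many matches scoring at least that well would occur by chance in a search of that size. For a given query and bit score, it is approximately proportional to the total length of the database, so doubling the database doubles the E-value. A change from 1e-50 to 2e-50 has no practical significance, and the identical bit scores, identities and alignment lengths show that the pairs are being scored as before.

For a quick confirmation, compare the total residue counts of the two releases, which should differ by about twofold. For a BLAST database, blastdbcmd with the -info option reports this. Record the release and software version with each set of results, and carry on using the retained list.

If future E-values need to be directly comparable, fix the effective database size with -dbsize in BLAST, or filter on bit score, which does not depend on database size.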